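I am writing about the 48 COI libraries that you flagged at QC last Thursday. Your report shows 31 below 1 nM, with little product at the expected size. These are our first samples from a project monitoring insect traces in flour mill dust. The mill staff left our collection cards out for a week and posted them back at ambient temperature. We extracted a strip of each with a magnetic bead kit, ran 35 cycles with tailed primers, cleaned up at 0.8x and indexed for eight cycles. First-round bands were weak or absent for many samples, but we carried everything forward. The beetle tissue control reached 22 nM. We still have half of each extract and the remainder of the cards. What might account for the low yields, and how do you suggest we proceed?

My best bet is too little insect DNA in the extracts, possibly compounded by PCR inhibitors from the flour. The beetle control shows that the workflow works on good template, and the weak bands place the problem before cleanup. Degradation is less likely unless the cards got damp or your amplicon is long.

Take six failed extracts and two successful ones, and run the first PCR neat, at 1:5 and at 1:20. Also spike a little diluted beetle DNA into each neat extract and into water. If dilution helps or the extract suppresses the spike, you have inhibition. Use the best dilution with BSA at 0.4 µg/µL, or an inhibitor removal column.

If the spike amplifies normally, extract a larger area of card, lyse overnight with proteinase K at 56 °C, spin out the starch before adding beads, and elute in 30 to 50 µL. Pool three PCRs of 38 to 40 cycles, including unused card and PCR blanks. If that fails, try a COI target of 150 to 200 bp, with cleanup at about 1.0x.

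If the cards are sticky or greased, the coating might also interfere. To check, extract equal beetle DNA spikes from unused card and dry cotton gauze, using both your kit and a column kit such as DNeasy Blood & Tissue.

I would hold the 17 better libraries and remake the rest, since extra indexing cycles would mostly amplify dimers. For future collections, have the mill post each card in its own bag with silica gel.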